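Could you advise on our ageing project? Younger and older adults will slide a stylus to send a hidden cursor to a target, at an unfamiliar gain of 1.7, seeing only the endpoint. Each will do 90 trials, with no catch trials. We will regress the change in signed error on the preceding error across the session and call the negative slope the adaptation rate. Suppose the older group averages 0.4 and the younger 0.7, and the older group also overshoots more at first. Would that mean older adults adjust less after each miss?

Reading that gap as weaker adjustment could mistake a difference in starting error for a difference in adaptation. Your rate is approximately one minus the correlation between successive errors, so a run of shrinking overshoots pulls it down. In this task, people's rates are lower early than late, probably because they are still learning the mapping, though their strategy may also change. A whole-session fit mixes the two phases.

I would proceed as follows.

1. Plot each person's signed errors against trial number and check that they settle.
2. Take trials 81 to 90 and calculate a robust mean error with its 95% confidence interval. An intercept-only robust regression gives both.
3. Add trial 80 and recalculate, then continue one trial at a time back to trial 1. Keep the window with the narrowest interval.
4. Within that window, fit e[t+1] − e[t] = b0 + b1·e[t], where e is signed error. Robust regression is a workable choice, and the rate is −b1.
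5. Since your conclusion hangs on the rate, set this estimate beside those from all trials and from a preset late block, such as the last 30. The window gives consistent rates across starting errors in a simulated learner, but its advantage in people is not established. If the two late estimates disagree, or errors keep drifting, first try collecting more trials.
6. Shuffle each person's late errors many times and refit each time. Independent noise alone gives a rate near one, so a rate inside the shuffled range is not evidence of correction.

If the age gap appears only when early trials are included, do not claim a difference in steady adjustment, and analyse initial acquisition separately. If it survives in both late estimates, report it as an age difference in the steady-state adaptation index.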